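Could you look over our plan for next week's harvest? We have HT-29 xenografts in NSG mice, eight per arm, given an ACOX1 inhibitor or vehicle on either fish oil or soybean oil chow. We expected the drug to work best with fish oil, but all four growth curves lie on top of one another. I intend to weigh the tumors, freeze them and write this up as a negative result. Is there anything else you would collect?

Please fix them for histology before calling this negative. With fish oil feeding, ACOX1 inhibition can deplete cancer cells while size holds steady, apparently because fluid, dead tissue and possibly stroma take their place. Weight probably misleads too. Support for this is still slim, so check your own tissue.

Declare viable cancer burden your main readout now, disclosing that you chose it after seeing the curves. Size and weight become secondary.

Harvest all arms after equal treatment time. Weigh each tumor, bisect it, drain it consistently and reweigh it. Embed complete cross-sections and cut at least three evenly spaced levels. Stain for pan-keratin, vimentin and nuclei, with neighboring H&E slides for necrosis.

Above all, score whole sections, blinded and with fixed thresholds, accepting only keratin-positive cells with intact nuclei outside necrosis. Keep torn sections, which may be your best responders.

Divide that cell area by all tissue area, omitting skin, tears and cavities, then multiply by drained weight. Verify the scoring manually in each arm, compare inhibitor with vehicle within diets, and test the diet-by-drug interaction on log burden.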